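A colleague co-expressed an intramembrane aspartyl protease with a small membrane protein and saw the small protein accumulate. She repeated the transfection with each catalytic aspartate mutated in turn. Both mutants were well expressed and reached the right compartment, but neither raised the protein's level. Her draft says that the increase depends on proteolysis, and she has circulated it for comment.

The blots show only that the aspartates are required. Those residues can also help bind and protect an uncleaved partner, so both mutants may have lost two functions together. She should add a mutant that keeps both aspartates, such as one in the conserved PAL motif, and confirm that it cannot cleave a known substrate. She should also compare binding across constructs by co-immunoprecipitation. If the inactive PAL mutant still raises the protein, cleavage is unnecessary. If every inactive mutant binds without raising it, proteolysis is favored. If none binds or raises it, the question stays open.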